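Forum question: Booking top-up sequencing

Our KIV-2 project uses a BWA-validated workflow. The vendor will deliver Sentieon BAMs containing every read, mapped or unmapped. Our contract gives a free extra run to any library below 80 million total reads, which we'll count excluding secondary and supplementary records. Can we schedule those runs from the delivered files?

Best answer:

Double counting is the common worry, but your exclusions leave one record per read.

An untested aligner upstream does catch the eye, since early sorting governs what any later selection contains. In KIV-2 calling it moves reads between the repeat and similar kringles, and realignment to one unit can't repair the resulting missed or false variants.

To do harm, though, it needs an answer that depends on where reads landed. Yours is a total over files that retain everything. Reads may well be placed differently, but each still counts once. Remapping belongs before extraction for variant calling, and cannot change this number. Run samtools view -c -F 0x900 on each delivered BAM and book the libraries below 80 million.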